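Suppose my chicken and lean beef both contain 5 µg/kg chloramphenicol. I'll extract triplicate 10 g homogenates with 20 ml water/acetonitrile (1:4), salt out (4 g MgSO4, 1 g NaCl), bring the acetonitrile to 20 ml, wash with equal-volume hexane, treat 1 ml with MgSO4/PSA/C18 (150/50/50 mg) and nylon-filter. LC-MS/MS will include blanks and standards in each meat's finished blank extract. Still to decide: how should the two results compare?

What I'm measuring is chloramphenicol's fragment ions at its retention time, so the signal depends on how much reaches the vial and how well it ionises. Chicken and beef could suppress ionisation differently, but standards in each meat's own extract correct for that. If the drug were absent, I'd see a trace like the blank, and an interference would be unlikely to match both retention time and ion ratio.

Those standards can't reveal losses during preparation, so could I lose enough to matter? Chloramphenicol is neutral and moderately polar. Acetonitrile denatures the protein and releases it, salting out drives it into the organic layer, and it barely dissolves in hexane. PSA mainly takes acids, while C18 and nylon should retain little from nearly pure acetonitrile. Full recovery gives 50 ng in 20 ml, or 2.5 ng/ml, so I'd have to lose most of it to miss it. A real gap between the meats would need distinctly different losses, which is unlikely for two lean muscles.

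I expect both to be clearly positive and to agree within ordinary method scatter, at roughly 4 to 5 µg/kg each. Any shortfall should be small and shared.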